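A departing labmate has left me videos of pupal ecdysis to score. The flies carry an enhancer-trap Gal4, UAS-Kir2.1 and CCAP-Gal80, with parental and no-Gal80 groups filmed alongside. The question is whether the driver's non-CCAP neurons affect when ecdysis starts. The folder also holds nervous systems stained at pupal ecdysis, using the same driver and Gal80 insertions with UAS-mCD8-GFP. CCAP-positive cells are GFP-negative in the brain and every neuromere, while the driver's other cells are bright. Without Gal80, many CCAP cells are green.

Before assigning a timing change to the non-CCAP neurons, I need to know that the CCAP cells were spared, especially those in abdominal neuromeres 1–4. Silencing them can greatly delay or block ecdysis.

Protection fails when a driver makes more Gal4 in a cell than the Gal80 line can handle. I remember that MIP-Gal4 partly escapes CCAP-Gal80 in those segments, which is why one uses Burs-Gal80 or Pburs-Gal80 with that driver. The shortfall belongs to a particular pairing of transgenes, though.

For my pairing, the folder answers the question. The staining uses the actual insertions, covers all the segments, and comes from the stage in the videos. The CCAP cells lose GFP while the targets keep it. CCAP-Gal80 is doing its job here, so I have no reason to rebuild the flies with a bursicon line.

I will score the experiment in the ordinary way.

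1. I will have the file names coded so that I cannot see the genotypes.
2. For each animal, I will mark the onset of pre-ecdysis and the onset of ecdysis, and subtract the first time from the second.
3. I will keep animals that never switch in the data, recording how long they were watched.
4. After decoding, I will compare the experimental group with each parental control and report the differences with confidence intervals. If some recordings end before the switch, I will use a time-to-event analysis.
5. I will plot the no-Gal80 group beside them to show what happens when the driver's CCAP cells are silenced too.

If the experimental animals differ from both parental controls in the same direction, I will conclude that the non-CCAP cells in this pattern influence the onset of ecdysis. The existing images will go in the figure to show which cells those are.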